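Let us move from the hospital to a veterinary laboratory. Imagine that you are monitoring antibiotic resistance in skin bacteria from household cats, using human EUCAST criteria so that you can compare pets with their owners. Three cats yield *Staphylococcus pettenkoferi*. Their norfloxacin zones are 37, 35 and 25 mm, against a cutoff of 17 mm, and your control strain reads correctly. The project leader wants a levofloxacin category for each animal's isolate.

All three pass, but ask yourselves what is normal for this organism. The answer is about 36 mm, so the third isolate is missing 11 mm. A species with such generous zones can acquire levofloxacin resistance, lose that much, and remain above a line drawn for the whole genus. Your control strain only tells you that the test was run properly.

So make two comparisons every time, one with the cutoff and one with the species' usual zone. For this survey, you can infer "susceptible, increased exposure" for the first two isolates. For the third, withhold the category and determine the levofloxacin minimum inhibitory concentration, or MIC. In EUCAST version 15, anything above 1 mg/L is resistant. Confirm such a finding by another method, and then let it overrule the disc.

How small should worry you? Below about 30 mm is a reasonable starting point, although the evidence is sparse and the figure unvalidated. As your collection grows, plot zones against MICs, one isolate per cat, and see where the main cluster ends.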